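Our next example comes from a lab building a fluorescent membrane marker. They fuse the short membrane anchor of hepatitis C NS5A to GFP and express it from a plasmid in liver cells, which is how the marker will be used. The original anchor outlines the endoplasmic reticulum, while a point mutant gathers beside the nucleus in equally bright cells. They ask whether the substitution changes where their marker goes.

Most of you would compare the two plasmids directly, and you would be right. Image them together, choose cells randomly, measure the perinuclear fraction of fluorescence, and compare.

When would you need more? If a mutant replicon copied itself poorly, that alone might change its appearance. You would then image unrelated mutants with equally reduced replication and protein, and check any plasmid result in replicating cells. But this marker involves no viral replication, even in its intended use. Go ahead, and since localization reports vary between laboratories, confirm the shift in independent transfections.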